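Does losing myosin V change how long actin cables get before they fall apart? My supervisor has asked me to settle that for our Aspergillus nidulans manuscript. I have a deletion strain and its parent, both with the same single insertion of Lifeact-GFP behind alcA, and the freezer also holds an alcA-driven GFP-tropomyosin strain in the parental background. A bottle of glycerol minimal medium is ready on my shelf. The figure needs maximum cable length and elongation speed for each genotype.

It is tempting to think that a shared medium makes the comparison fair. On glycerol, though, both strains would make enough Lifeact to stabilize their cables, roughly tripling normal length and cutting speed to about a sixth. That could bury whatever the deletion does.

I need less probe, which means making new minimal medium with 2% threonine and 0.01% glucose. This pairing of inducer and repressor drives alcA more weakly than glycerol while leaving cables trackable. After trying a few nearby glucose levels, I will fix the faintest usable one for both genotypes, along with inoculum, volume and time overnight at 28°C.

I will film in the growth medium every 150 ms for 45 s. Each cable that stays focused gives me a speed, as length added divided by time, and a final length before disassembly.

Support for this medium is limited, and cables may remain somewhat long, so I will check the parent against the tropomyosin strain. That strain gets the glycerol, which suits its marker. Combining the markers in one cell would prove nothing, because both would label the same stabilized cables.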